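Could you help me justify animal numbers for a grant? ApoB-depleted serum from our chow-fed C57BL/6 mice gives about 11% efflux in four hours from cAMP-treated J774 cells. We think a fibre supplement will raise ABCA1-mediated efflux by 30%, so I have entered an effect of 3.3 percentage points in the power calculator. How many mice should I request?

Your effect is probably nearer 0.3 points. Unlike human serum, mouse serum is likely to owe only about 1 of those 11 points to ABCA1, so your design risks being badly underpowered.

That baseline is provisional and could lie anywhere from 0 to 2. Pilot individual sera on cells with and without cAMP, and subtract the blank-corrected unstimulated efflux from the stimulated value for each mouse. Let s be the standard deviation of those differences and d be 30% of their mean. Request roughly 16s²/d² mice per group for 80% power at two-sided 5% significance.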